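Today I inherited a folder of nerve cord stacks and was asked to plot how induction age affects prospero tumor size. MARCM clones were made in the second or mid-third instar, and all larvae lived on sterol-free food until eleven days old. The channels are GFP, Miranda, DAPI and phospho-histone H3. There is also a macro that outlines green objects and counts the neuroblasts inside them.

The late clones have sat for about a week in animals that never pupariated. That is long enough for their neuroblasts to turn quiescent-like and for many to lose GFP, though Miranda stays. The early clones usually keep growing, so I expect the macro to shortchange the late group more and inflate the difference.

I need to replace its green outlines. I'll draw boundaries in three dimensions around adjoining surplus Miranda-positive cells and count them all, searching each whole cord for tumors with no GFP left. Nuclear Miranda qualifies. I can't filter out normal neuroblasts by shape, since old ones also get small and sprout processes. I'll identify them by position in same-age, same-diet controls, and run the plot with and without uncertain cells.

Afterward I'll divide green cluster neuroblasts by the total in each induction group. One minus that value tells me what GFP missed.

I have no independent lineage evidence that each cluster is a clone. I'll ask for uninduced cords, which should contain none, and three-day clones, where both counts should match.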